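Flowing diazonium salt and iodide together over graphite is meant to lay down a thin organic coat. I would have slowed the pumps for a thicker one, but beyond an optimum that makes it thinner. Iodine, formed along the way, probably collects and intercepts the radicals needed for growth.

My other reading concerned breast cancer cells, which may barely respond to estradiol after days in the same medium. Their own secretions probably mask the hormone, and complete daily replacement improves the response. In each case, liquid that stays put appears to become a different reagent from the one supplied.

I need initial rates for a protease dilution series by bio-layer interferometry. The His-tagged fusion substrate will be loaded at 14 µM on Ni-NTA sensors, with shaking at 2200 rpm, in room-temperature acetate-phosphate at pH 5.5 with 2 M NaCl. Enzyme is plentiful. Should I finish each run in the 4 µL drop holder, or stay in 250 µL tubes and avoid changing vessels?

This choice changes about sixtyfold the volume into which anything leaving the sensor is diluted. The drop resembles the slow stream or the old medium, and the thing collecting is whole substrate, since acid weakens its tag's grip. In a tube it escapes at roughly 2.5% per minute. I would count that as cleavage, overrating my most dilute enzyme worst of all.

My reading might suggest more fresh liquid, but here the remedy runs the other way. Retained substrate probably reattaches, whereas untagged fragments cannot, and in this buffer net leaching essentially stops in a drop.

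I will choose drops. After loading, I will clear excess protein for 60 seconds in a tube, accepting some decline. Next comes 30 seconds in a fresh 4 µL drop, which should level off once the transfer shift settles. Then I will swap in 4 µL of enzyme and fit roughly seconds 2 to 10, checking that buffer alone stays flat.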